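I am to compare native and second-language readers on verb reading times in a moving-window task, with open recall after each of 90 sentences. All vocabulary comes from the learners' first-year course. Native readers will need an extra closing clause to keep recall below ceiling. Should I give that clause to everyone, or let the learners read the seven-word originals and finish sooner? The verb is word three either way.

The obvious objection to the clause is unfamiliar vocabulary, but first-year words take care of that.

What bothers me more is that the second option measures an identical piece inside wholes of different sizes. When people can see how much work lies ahead, they may set their pace from the outset, so something late in a task can affect something early. My readers see the masks for the entire sentence before they reach the verb. Whether they really budget time from those masks is untested.

If only the natives get the clause, I should expect them to gain speed for a reason unrelated to language background. I would add that gain to the real group difference and overstate the cost of reading in a second language.

Longer sentences can have their shared words read roughly 25% faster in this task, even with recall on every trial and the extra material mostly downstream. Making recall harder needn't make anyone linger, and word three is not protected by coming first. Nor can I subtract a standard correction, since I don't know the size for these readers.

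So everyone gets the clause. I'll use the same 90 sentences and the same probes in both groups, and model log verb times by group with random effects for participants and items. If the session is too long for the learners, I'll drop the same trials for everybody.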